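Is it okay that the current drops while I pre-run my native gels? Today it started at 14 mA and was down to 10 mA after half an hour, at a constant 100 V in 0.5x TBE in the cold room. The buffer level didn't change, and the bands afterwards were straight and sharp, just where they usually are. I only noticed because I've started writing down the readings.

Yes, that's normal. At constant voltage, the current falls as the gel's resistance rises, and during a pre-run that happens as mobile ions left over from polymerization, mainly from the ammonium persulfate, migrate out. If the gel or buffer went in warmer than the cold room, cooling lowers the current too. A drop from 14 to 10 mA over half an hour fits that well, and your straight, sharp bands show that the gel is doing its job.

Keep pre-running as you are, and flush the wells just before loading. Your readings now give you a handy baseline, since a very different starting current with the same setup would flag a buffer mix-up before you commit any samples.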